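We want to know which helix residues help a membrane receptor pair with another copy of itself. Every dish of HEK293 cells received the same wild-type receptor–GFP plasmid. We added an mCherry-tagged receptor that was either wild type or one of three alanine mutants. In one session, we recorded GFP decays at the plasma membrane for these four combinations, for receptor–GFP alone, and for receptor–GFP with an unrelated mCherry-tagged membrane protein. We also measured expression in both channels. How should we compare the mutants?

Start with how an excited GFP loses its energy. It emits light at rate kr and relaxes without light at rate knr, so its lifetime alone is τD = 1/(kr + knr).

A nearby acceptor adds energy transfer at rate kT, giving τDA = 1/(kr + knr + kT). The FRET efficiency is the share of excitations taking this new route:

E = kT/(kr + knr + kT) = kT × τDA.

Substituting kT = 1/τDA − 1/τD gives E = 1 − τDA/τD.

This substitution requires kr + knr to be the same in the sample and its reference. That can fail when the donor-tagged protein is mutated, even far from the tag, and each donor variant then needs its own donor-only measurement. Here, however, all the mutations are on the mCherry partner. The donor is the same wild-type fusion in every dish, and it was measured alone in the same session. The usual shared reference is correct.

1. Select plasma membrane pixels consistently and fit their decays, accounting for the instrument response.
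2. Calculate each cell's amplitude-weighted lifetime, τ = Σaᵢτᵢ/Σaᵢ, where aᵢ and τᵢ are the fitted amplitudes and lifetimes.
3. Average the cells expressing only receptor–GFP to obtain τD.
4. Use that value in E = 1 − τDA/τD for all four combinations and for the unrelated protein.
5. Plot E against measured acceptor expression, using cells with low surface density and similar donor levels. Compare mutants where their expression ranges overlap, since a scarce acceptor gives less transfer.
6. Compare each curve with that of the unrelated protein, which estimates transfer from crowding.

A mutant whose curve falls below wild type accepts less energy from the wild-type receptor. If it remains above the crowding control, it may still associate. Check that interpretation independently, for example by co-immunoprecipitation.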